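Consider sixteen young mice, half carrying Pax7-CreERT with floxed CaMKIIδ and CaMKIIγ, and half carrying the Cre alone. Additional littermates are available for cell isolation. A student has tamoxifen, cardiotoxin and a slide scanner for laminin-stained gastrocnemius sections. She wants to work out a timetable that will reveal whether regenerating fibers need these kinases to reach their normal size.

The customary timetable injures once, shortly after tamoxifen, and wrongly equates gene loss with protein loss. Suppose synthesis stops when a cell holds an amount P₀. After time t and n divisions, with half-life h, each descendant holds roughly

P = P₀ × 2^(−t/h) × 2^(−n).

During quiescence, n is near zero, leaving only decay. CaMKII can remain for at least three months in such cells, so increasing t is undependable. Five divisions, however, would leave about 3% even without decay. Injury supplies divisions, but that repair begins with protein present, hiding part of any effect. It follows that one injury must do the depleting and another the testing.

Thus, dose all mice with tamoxifen six days running, then weekly until week 8, and inject cardiotoxin. At week 16, blot myoblasts from the extra littermates' injured muscles against controls. This check is essential because the model is idealized and the persistence evidence preliminary. If CaMKII is absent, reinjure the same muscle and measure fiber areas across whole sections 14 days later.

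Rebuilt fibers also inherit the deletion, so smaller areas cannot establish a stem cell defect.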